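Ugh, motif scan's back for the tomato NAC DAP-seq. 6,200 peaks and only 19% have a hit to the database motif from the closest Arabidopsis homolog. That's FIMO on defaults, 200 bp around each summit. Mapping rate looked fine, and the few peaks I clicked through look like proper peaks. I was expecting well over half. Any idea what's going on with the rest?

My best bet is that the scan is too strict. NAC dimers bind two half-sites, often with one degenerate, so real sites miss FIMO's default cutoff of 1e-4. Run MEME-ChIP on the top 600 summits, supplying the Arabidopsis motif, to separate these possibilities:

1. If the same motif appears, rescan at 1e-3 with a tomato background model. Scan GC-matched random windows too, since chance hits will be common.
2. If different spacing or a lone half-site appears, the homolog's matrix fits poorly, so use your own. For a lone half-site, align its matches and check for enriched words at fixed offsets. Tight dimerization can change the other half's preferred bases, though that's a long shot for a NAC.
3. If hits collapse with peak rank even after rescanning, the weaker peaks are probably background. Call peaks against an empty-tag control and keep the reproducible ones.

Sharp enrichment at the summits in the CentriMo output is better evidence than the percentage with hits.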